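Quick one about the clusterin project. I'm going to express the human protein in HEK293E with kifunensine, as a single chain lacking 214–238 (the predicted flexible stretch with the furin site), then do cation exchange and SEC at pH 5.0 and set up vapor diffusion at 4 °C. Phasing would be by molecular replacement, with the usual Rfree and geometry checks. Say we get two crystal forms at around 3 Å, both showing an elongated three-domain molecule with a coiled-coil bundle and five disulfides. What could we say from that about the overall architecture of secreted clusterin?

I'd start with what diffraction reports, which is the ordered electron density in the crystal. Since molecular replacement borrows its phases, could I just be seeing the search model again? At 3 Å that can affect side chains and local register. But if the whole fold were absent, I'd expect Rfree to stall around 0.45 or higher and omitted helices not to reappear. Good refinement in two crystal forms, with density for the disulfides, makes that very unlikely.

Next I wonder whether deleting 214–238 could create the shape. Secreted clusterin is cut there into two chains, but they fold as one precursor and form their disulfides before furin acts. The shortened connection would have to rearrange whole helices to mislead me. Removing a predicted flexible stretch is unlikely to do that while preserving all five disulfides, and secretion offers further reassurance about folding.

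Could pH 5.0 or crystal packing select an unusual conformation? They could shift hinges, tails and self-association, but two different lattices argue against packing as the cause, and acidity is unlikely to rebuild a disulfide-linked helical core.

I'd therefore conclude that secreted clusterin is an elongated, three-domain molecule built around a coiled-coil bundle, with five disulfides linking the segments that become its two mature chains. I'd describe it as the structure of an engineered single-chain form that very likely represents the native architecture. The deleted region, native complex glycans, oligomeric state at neutral pH and client binding would remain open questions.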